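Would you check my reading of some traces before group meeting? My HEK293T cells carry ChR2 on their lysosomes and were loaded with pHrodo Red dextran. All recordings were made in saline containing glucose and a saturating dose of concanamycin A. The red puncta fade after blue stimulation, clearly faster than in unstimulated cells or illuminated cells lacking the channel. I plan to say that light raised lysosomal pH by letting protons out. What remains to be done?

Traces like these arise when protons leave an acidic compartment and pHrodo loses fluorescence. ChR2 can instead acidify lysosomes when V-ATPase is active, but your concanamycin blocks that pump, so the ordinary leak interpretation applies. Your controls already account for drug-driven drift and bleaching.

Subtract background, divide each trace by its prestimulation mean, and plot the result alongside both controls. Summarise across independent experiments and present the extra fading as light-induced alkalinisation under these recording conditions. Keep the axis as F/F0 unless you have calibrated it in pH units.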